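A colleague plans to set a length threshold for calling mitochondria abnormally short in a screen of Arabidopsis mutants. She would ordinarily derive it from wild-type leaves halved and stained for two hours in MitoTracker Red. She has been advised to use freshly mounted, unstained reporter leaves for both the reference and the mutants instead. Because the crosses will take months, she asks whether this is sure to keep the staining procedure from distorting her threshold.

Yes. Her usual procedure makes mitochondria measure longer than in unstained reporter leaves. A threshold built on it would sit too high for fresh tissue, so normal mitochondria could be called short, however reproducible the reference. Although we do not know whether the dye or the soak is at fault, the advised preparation contains neither and removes this bias in both cases. She should introduce a reporter such as SHMT-roGFP2 into every line, mount and image each leaf in under four minutes without soaking, and set the threshold from the fresh wild-type lengths.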